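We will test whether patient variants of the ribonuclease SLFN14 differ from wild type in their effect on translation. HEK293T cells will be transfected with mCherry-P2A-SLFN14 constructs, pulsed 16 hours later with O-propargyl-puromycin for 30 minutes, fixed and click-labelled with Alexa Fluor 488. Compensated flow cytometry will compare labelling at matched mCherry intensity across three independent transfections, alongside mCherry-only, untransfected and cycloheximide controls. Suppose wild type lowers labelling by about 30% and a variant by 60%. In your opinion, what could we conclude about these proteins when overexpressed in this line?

O-propargyl-puromycin labels nascent chains, so its signal reports ongoing translation. P2A makes the ribosome skip a peptide bond, releasing mCherry and SLFN14 as separate proteins. A bulky N-terminal tag might disturb the enzyme, but here SLFN14 gains only a proline, and both that residue and any minor unseparated fusion are shared by wild type and variant. The design is therefore unlikely to explain the difference.

With mCherry-only cells accounting for transfection burden and cycloheximide defining the floor, you could conclude that both proteins reduce global protein synthesis when overexpressed in HEK293T cells, and that the variant causes about twice the reduction at matched reporter expression.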